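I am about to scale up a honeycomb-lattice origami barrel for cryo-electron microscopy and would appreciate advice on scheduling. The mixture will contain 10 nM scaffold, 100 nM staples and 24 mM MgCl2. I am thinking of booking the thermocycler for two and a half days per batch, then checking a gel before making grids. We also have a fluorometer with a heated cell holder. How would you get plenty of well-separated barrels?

Origami of this kind does most of its folding within just a few degrees. Cooling for two and a half days tends to give you the same monomer band as a few hours there, plus a much heavier load of multimers and aggregates. That is known for a handful of designs, and it is what I would plan around for your barrel.

Book the fluorometer first. Put in 250 µL of your mixture, set excitation and detection to 350 nm, and denature at 67 °C. Go down a degree at a time, watching each step for 30 minutes, and list the temperatures where the signal grows substantially. Don't borrow a neighbor's range, since it could miss yours completely.

For each batch, program 15 minutes at 67 °C followed by half an hour at each listed temperature. Allow up to an hour where the signal was still growing, then go straight to 4 °C.

The optical trace cannot tell barrels from clumps, so run your gel and check the leading band by negative stain. Lengthen the holds or widen the range if folding is incomplete. When the barrels look right, scale up with that program.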